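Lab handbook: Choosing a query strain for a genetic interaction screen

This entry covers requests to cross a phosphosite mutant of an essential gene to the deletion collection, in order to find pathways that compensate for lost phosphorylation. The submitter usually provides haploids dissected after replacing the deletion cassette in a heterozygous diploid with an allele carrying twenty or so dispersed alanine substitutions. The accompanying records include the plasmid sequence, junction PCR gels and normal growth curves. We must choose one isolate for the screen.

1. Sequence the whole gene from each candidate haploid's genomic DNA before any crosses, covering several independent transformants. The diploid's wild-type chromosome can erase substitutions during integration, which none of the submitted records would reveal. Screening a partial mutant could miss the very interactions being sought.
2. Choose an isolate with every substitution and clean traces. Look hardest near fragment ends and far from the marker. Mixed peaks suggest an extra wild-type copy, which could mask interactions.
3. Review the tetrads for four viable spores and 2:2 marker segregation. If marked spores died, sequence the parent's integrated allele, because the full mutant may be lethal.
4. If no complete isolate turns up, put the allele and its native promoter on a centromeric plasmid, which bypasses integration. Recover deletion haploids carrying it and resequence. Select for both deletion and plasmid throughout the screen, with a parallel wild-type plasmid query because copy number varies.
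5. Label the results with the confirmed genotype, since the screen cannot test a site that reverted.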